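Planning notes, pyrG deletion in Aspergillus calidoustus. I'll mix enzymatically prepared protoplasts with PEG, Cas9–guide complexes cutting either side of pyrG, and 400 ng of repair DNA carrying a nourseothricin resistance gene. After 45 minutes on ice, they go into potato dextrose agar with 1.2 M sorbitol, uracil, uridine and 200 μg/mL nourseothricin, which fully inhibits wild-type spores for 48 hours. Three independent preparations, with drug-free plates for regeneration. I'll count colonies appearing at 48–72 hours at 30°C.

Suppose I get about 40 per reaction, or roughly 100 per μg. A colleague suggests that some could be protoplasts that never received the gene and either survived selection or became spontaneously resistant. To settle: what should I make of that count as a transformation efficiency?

My readout is growth under nourseothricin, so I need to ask what these plates would show if no protoplast had received the gene. The drug-free plates measure regeneration and cannot tell me that.

Spontaneous resistance seems a poor explanation. If roughly 100,000 to a million protoplasts regenerate, 40 colonies would require a frequency of around one in 2,500 to one in 25,000. That is far above what I would expect for mutation to high-level nourseothricin resistance, especially in three independent preparations.

Survival without resistance deserves more thought, because I established inhibition with spores for 48 hours and am counting embedded protoplasts in sorbitol up to 72 hours. But if the drug were generally failing, so many sensitive cells should produce a haze or numerous stunted colonies. A few dozen discrete, expanding colonies fit transformation better, and are an ordinary yield for PEG-treated Aspergillus protoplasts. Small, late colonies are the ones I would doubt. A no-DNA reaction in the same selective agar, read at 72 hours, would measure that background, and transfer to fresh drug plates would expose escapes and transient expression.

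Resistance also doesn't tell me where the cassette landed, since ectopic integrants would grow too.

I would therefore read the count as roughly 100 nourseothricin-resistant transformants per μg, expecting most vigorous colonies to be real, and report it once the no-DNA and transfer checks agree. The pyrG deletion efficiency is a separate number, which I would get by testing single-spore isolates for uridine and uracil dependence and confirming the junctions by PCR.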